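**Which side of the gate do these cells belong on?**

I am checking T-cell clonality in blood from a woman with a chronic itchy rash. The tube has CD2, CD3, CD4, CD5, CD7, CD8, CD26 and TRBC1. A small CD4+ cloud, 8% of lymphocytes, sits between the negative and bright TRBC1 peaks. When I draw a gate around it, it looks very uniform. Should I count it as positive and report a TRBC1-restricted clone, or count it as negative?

The telling detail is that you found the cloud by its TRBC1 intensity and then judged it by that same intensity. Any narrow gate looks uniform on the axis used to draw it. Moreover, panels with only TRBC1 produce false dim subsets fairly often, in benign samples as well as malignant ones. Even a real dim clone may well express TRBC2.

Put the cells on neither side. For now, report: "A subset representing 8% of lymphocytes stains dimly for TRBC1. Artefact is possible, and clonality is indeterminate. Combined TRBC1/TRBC2 staining is advised." Then work it up as follows.

1. Prepare a new tube containing both TRBC antibodies, your gating markers and a reagent for excluding γδ cells.
2. Define the suspect cells independently, for instance by loss of CD7 or CD26 or by altered CD2, CD3 or CD5. Collect no fewer than 200 events there.
3. Display TRBC1 against TRBC2. Make sure the background T cells fall into two distinct clouds, with TRBC2:TRBC1 ratios around 1.3 for CD4+ and 1.8 for CD8+ cells.
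4. Calculate that ratio for the suspect gate. Below 0.18 indicates TRBC1 restriction, and above 5.7 indicates TRBC2 restriction. Values between them do not demonstrate restriction. Support for these cutoffs is limited, so test them against your own benign samples.
5. If surface CD3 or TRBC is still dim or absent, stain the cytoplasm. Cells lacking both isoforms should be reported as showing aberrant loss.

Without a TRBC2 reagent, use Vβ analysis or TCR gene rearrangement testing if the clinical suspicion warrants it. Do not simply dismiss the cloud, because it could still contain a clone.

Even "T-cell clone of uncertain significance" requires demonstrated restriction. If you find it, her phenotype and skin findings must guide whether the clone is incidental or neoplastic.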